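A plant physiologist would naturally assume that all the malate labelled by carbon-13 dioxide in a maize leaf is engaged in photosynthesis. Other pools probably take up label more slowly, however, so the final plateau is only an upper bound on the working pool.

An environmental chemist might similarly assign everything extracted from a silicone sampler to the silicone. But sheets placed in tissue absorb pollutant-laden fat, in amounts that differ between organs, so a borrowed correction misleads. Each total has an extra contributor that a blank would miss.

**Exercise**

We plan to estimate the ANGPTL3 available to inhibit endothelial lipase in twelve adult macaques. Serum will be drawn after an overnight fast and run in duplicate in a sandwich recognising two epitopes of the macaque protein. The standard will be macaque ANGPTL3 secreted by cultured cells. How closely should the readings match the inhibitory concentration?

**Solution**

The assay responds to a protein in any form, while the question concerns only the form that works. Any idle material will push the estimate upwards. In human serum, full-length monomer takes the place of the slow malate or the absorbed fat. It is the predominant form and appears inactive, whereas recombinant standards are mostly active trimer. Two-epitope assays there overstate trimer more than twofold.

We should therefore suspect that the macaques will be credited with too much inhibitor. Their monomer share is unknown, and the human factor cannot be borrowed.

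To settle it, capture and detect with one monoclonal that binds the macaque N-terminal domain, which should exclude monomers. Fractionate pooled macaque serum by size and run both assays, looking for a later peak seen only by the original sandwich. Spike separate portions with verified trimer and a confirmed monomeric mutant. Only trimer should appreciably raise the new signal. If so, use that assay for all twelve animals.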